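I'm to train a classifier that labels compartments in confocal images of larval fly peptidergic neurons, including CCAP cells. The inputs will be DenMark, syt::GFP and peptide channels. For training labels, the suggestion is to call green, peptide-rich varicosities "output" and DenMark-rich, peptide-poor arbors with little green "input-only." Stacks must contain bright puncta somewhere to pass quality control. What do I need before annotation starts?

The "input-only" examples are all peptide-poor, with faint syt::GFP as the sole evidence against synaptic output. CCAP midline arbors fit that description and make clear-vesicle output synapses, so I'd be teaching the model an error that a similarly labeled test set would reward. Those stacks would pass quality control, too. If syt::GFP mainly enters dense-core vesicles, the green channel would largely be duplicating the peptide channel.

I'll request separate nsyb::GFP and syt::GFP crosses for every driver, as I can't assume the other classes either share or escape this problem. Both need identical GFP and peptide staining, with each disputed arbor compared against a peptide-rich branch in the same animal. Peptide-free arbor stretches seen only with nsyb::GFP become "candidate output." I'll promote them when immunogold electron microscopy shows clear-vesicle clusters or a dense bar facing a postsynaptic thickening.

Since nsyb::GFP also misses parts of the midline arbors, double blanks become "output undetected." Faint arbors examined with syt::GFP alone will be marked unresolved, and I'll keep both groups out of the negative training examples.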